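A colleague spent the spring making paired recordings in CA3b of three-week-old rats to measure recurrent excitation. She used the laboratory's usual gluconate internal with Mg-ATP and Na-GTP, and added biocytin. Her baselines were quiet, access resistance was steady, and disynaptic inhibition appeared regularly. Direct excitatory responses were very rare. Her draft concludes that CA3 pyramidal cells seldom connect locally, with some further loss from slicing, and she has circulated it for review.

The draft establishes a low detection rate, but the recordings themselves could have caused it. Pipettes under positive pressure spill solution, and its ATP and GTP may suppress transmission before recording starts. Rat CA3 can then appear 1% connected or less when the underlying figure is nearer 4–5%. Quiet baselines cannot exclude this, and inhibition can remain healthy.

The first step below matters most.

1. She should interleave her usual internal with one lacking ATP and GTP, in separate slices matched for age, temperature, subregion and spacing. Separating 1% from 4% needs roughly 500 directions per solution. She should limit pressure and repeated approaches, and watch for rundown without nucleotides.
2. She should divide connections by tested directions for each solution, then take the ratio, with intervals that allow for clustering by animal. A clearly higher nucleotide-free rate indicates masking.
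3. She should trace the filled cells. Frequent axon-to-dendrite contacts in silent pairs argue against cut axons, although contacts are not all synapses.
4. If possible, she should image a sparse, soma-targeted voltage indicator without pipettes, at 1 kHz and room temperature. Both sources and targets need at least ten spontaneous spikes. Each target's signal is averaged around the source's spikes and normalised to its own spike height.
5. She should accept responses that start within about 2 ms, rise quickly and decay slowly. Noisy directions and those with optical cross-talk, common within 50 µm, leave both numerator and denominator. Responses should be absent in unconnected neighbours and vanish under AMPA receptor blockade. Weak connections will still be missed.

The evidence for masking is limited and its mechanism unproven, so she cannot simply multiply her rate by a correction. Until the controls are done, the draft should report a detection rate, name the internal solution, and drop the claim of sparse wiring.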